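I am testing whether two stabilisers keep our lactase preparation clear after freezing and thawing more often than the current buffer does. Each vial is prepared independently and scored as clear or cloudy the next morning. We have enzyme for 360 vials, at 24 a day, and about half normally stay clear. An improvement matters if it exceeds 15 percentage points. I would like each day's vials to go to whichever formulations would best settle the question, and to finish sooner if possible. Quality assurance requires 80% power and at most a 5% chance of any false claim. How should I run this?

You can allocate by expected loss, but begin with a stretch of equal allocation whose length you establish by simulation. Checking only the final rule at 360 vials is insufficient. The allocation rule may shelve a stabiliser after a run of clear vials and later declare it a success, or shelve your buffer after a cloudy run and flatter both additives. Such frozen estimates are the probable, though unproven, reason that false claims can rise even when every vial is used.

Describe each formulation by Beta(1 + clear, 1 + cloudy). There are four conclusions: neither stabiliser, the first alone, the second alone or both exceed the buffer by 0.15. Calculate their posterior probabilities and call the largest P. For each combination of formulations you would allow tomorrow, weight the updated P by the beta-binomial probability of each possible result, sum, and subtract today's P. Run the combination with the greatest gain.

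Before using any enzyme, simulate 120 vials per formulation in a single stage. You need sufficient power and a false-claim rate with room below 5%. If you lack either, change the vial count or margin.

Next comes the step that matters most. Set all three true rates to 0.50, allow dropping and make every run use 360 vials. Try one day of equal allocation, then two, then three, continuing until no more than 5% of runs endorse any stabiliser. Check power with a realistic improvement beyond your margin, saving daily gains and best conclusions from both scenarios.

Now add early finishing. Replay those runs, stopping when the gain is no greater than C/Q, a day's cost divided by the loss from a wrong conclusion. Search a grid and adopt the largest value that satisfies both requirements. Give quality assurance the rates from 5,000 fresh runs per scenario, noting a standard error of about 0.3 points near 5%.

Finally, simulate retaining all three formulations until you stop. Unless one is far worse, that may use less enzyme.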